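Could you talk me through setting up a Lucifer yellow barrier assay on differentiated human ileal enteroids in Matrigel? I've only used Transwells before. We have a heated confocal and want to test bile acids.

You add dye outside and measure entry into the lumen, so flux runs basolateral to apical. Plate 10 µl domes on coverglass and differentiate for three to five days. Take a dye-free image, add 100 µM Lucifer yellow in phenol red-free medium, and image every ten minutes for an hour at 37°C without washing (excitation 405 to 458 nm, emission around 540 nm).

Measure lumen-to-gel intensity for about 20 enteroids per well in triplicate, including vehicle and 2 to 5 mM EGTA controls. Intact lumens may brighten too, probably through the apical pump BCRP. This varies between labs and is uncertain in ileum, so pilot your controls first. If healthy lumens fill, preload for 30 minutes and measure retention instead, confirming that EGTA dims them.

Try deoxycholate at 50 to 500 µM, with propidium iodide to flag toxicity. Confirm hits with 4 kDa FITC-dextran, since bile acids may also alter dye transport. Your bile acids will reach the basolateral surface, so use Transwells or apical-out enteroids to model luminal exposure.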